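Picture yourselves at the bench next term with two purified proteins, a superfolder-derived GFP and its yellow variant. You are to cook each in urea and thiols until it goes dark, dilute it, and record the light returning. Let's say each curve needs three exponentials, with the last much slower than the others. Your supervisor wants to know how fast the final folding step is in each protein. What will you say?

You will be tempted to read off the smallest rate. But a folded protein stays dark until its chromophore has matured chemically. In these very proteins, coming out of hot urea and thiols, a tenth to a fifth of the recovered light arrives at the maturation rate. For the parent GFP that is around 0.02 per minute, some eight times slower than the next phase. Call it folding and you have probably put the wrong process in your answer.

What you need is an independent clock for the chemistry. Dithionite gives you one. It reduces the chromophore, and the signal then returns through oxidation, maturation's slowest step.

So set up two tubes per protein. Don't let yellow borrow green's clock, because maturation varies about tenfold among variants. Both tubes get pH 8.0 buffer, 8 M urea, 1 mM dithiothreitol and 0.2 mM ethanedithiol. One gets 50 µM protein. The other gets 5 µM protein plus 5 mM dithionite. Give them ten minutes at 95 °C, then dilute a hundredfold into aerated buffer at 25 °C. Read every 25 seconds for two hours, and keep going if there is no plateau. Read plain buffer and never-denatured protein too, so that you can correct for background and bleaching.

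Now fit the dithionite curve with F = A[1 − exp(−kt)]. A is the amplitude, and k is your clock. Fit the other curve with two such terms, then three, letting the rates float, and take the simplest that describes it.

Is its slowest rate different from your clock? Rule out aggregation and drift, and carry on normally. Does the clock run so fast, perhaps 0.1 per minute, that it overlaps folding? Leave that phase unassigned.

And if you have a well-separated phase that matches? Tell your supervisor it is probable maturation, and say whether your yield counts it. Divide each faster amplitude by the sum of those two to get the folding fractions, and give the middle rate as your slowest observed folding step.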